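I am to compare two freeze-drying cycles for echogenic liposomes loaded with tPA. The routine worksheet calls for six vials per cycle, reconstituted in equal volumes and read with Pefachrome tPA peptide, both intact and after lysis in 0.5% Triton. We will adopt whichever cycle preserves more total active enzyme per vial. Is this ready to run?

The paired readings make me pause, since they invite me to treat whatever is shut away as inactive. Such zeros can be false, as when bacteria survive in irradiated soil and swell the counts of an added strain.

Enclosed tPA can indeed cleave small peptides, making the gain on lysis understate encapsulation. Reports are mixed, so for an encapsulation figure I would check how much activity survives the inhibitor PAI-1 and vanishes with detergent plus PAI-1. That remainder would be the measurement.

But this decision rests on total activity, which comes from the lysed wells alone. Once the membranes are dissolved, it makes no difference whether the enzyme could work behind them. The intact wells may well include enclosed activity without affecting my ranking.

I'll run it as written, lysing for five minutes, keeping Triton equal across the lysed samples, and comparing their initial slopes at dilutions within the linear range.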